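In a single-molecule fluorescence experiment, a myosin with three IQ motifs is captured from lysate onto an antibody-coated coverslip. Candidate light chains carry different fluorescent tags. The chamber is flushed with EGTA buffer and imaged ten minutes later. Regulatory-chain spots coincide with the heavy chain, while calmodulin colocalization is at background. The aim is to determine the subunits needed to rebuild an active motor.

Each spot arises from a chain that bound before flushing and stayed until imaging. For a simple site, initial occupancy is C/(Kd + C), where C is free chain concentration and Kd is the dissociation constant. Flushing stops rebinding, so after time t, with dissociation rate koff:

observed occupancy = [C/(Kd + C)] × exp(−koff × t).

When koff × t reaches 5, less than 1% of the initial signal remains. Calmodulin could therefore fill two sites while freely available in EGTA and leave essentially no spots.

The equation suggests two remedies. First, try changing retention by comparing chambers washed in 1 mM calcium and 1 mM EGTA, with IQ-deleted controls. Calcium's effect varies among myosins, so another blank excludes nothing.

Second, restore C. Measure gliding in EGTA with 0–10 µM calmodulin present throughout. Rising speed suggests that empty sites are filling.

A competitor at concentration R, with dissociation constant KR, multiplies calmodulin's apparent Kd by (1 + R/KR). Therefore, also titrate regulatory chain, alone and with calmodulin. If it opposes rescue, provide it solely through coexpression and keep calmodulin saturating.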